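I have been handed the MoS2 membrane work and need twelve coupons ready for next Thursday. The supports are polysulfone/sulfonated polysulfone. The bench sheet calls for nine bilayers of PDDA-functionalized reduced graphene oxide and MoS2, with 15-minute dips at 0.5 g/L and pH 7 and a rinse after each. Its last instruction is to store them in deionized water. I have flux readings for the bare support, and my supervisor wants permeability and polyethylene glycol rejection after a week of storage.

As written, this sheet never lets the coating dry. That protects the pores, but charge attraction alone may not anchor the film, and I could come back to brown flakes floating above partly bare coupons. Their high flux would look deceptively good.

I will therefore insert 10 minutes in a 60 °C oven between the last rinse and storage. I need a timer, because a fully dehydrated support will hardly pass water. With this nanosheet polycation, I expect to keep around four fifths of the permeability.

Since the case for drying is based on appearance, I want my own controls. I will leave three coupons undried, soak them in separate dishes and inspect all twelve for bare patches. I will also run dried and undried bare supports, calculating volume/(area × time × pressure) throughout. If drying costs the coated coupons more than the bare ones, I will suspect restacking.

I will take steady-state rejection on the first day as well as the seventh. Should it fall, I will look for peeling before considering oxidation.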